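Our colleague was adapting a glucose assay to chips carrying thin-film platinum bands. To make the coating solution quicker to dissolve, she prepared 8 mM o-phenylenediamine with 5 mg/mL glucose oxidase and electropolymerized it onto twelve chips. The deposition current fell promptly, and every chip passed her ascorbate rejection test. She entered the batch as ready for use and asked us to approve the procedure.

Approval should wait for glucose calibrations. These chips have proved that they carry a barrier, which even dilute monomer can form while capturing very little active enzyme. Having plenty of enzyme relative to monomer offers no assurance. At 8 mM, the glucose signal could be tens of times smaller than with a concentrated bath, making the same ascorbate leak tens of times more serious.

She should coat several more chips using 300 mM monomer and calibrate both sets toward glucose saturation. Fitting J = Jmax/(1 + KM/[glucose]) gives the sensitivity as roughly Jmax/KM, with a depressed Jmax suggesting poor loading. Dividing each glucose slope by that chip's peroxide slope will separate an enzyme shortage from poor detection. The procedure to approve is the one giving the least ascorbate current per unit of glucose current at 1 mM each.

If cost matters, she can try 1 mg/mL enzyme in the concentrated bath, probably without losing signal. Reports on monomer concentration conflict, so this comparison must establish the direction for her chip geometry.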